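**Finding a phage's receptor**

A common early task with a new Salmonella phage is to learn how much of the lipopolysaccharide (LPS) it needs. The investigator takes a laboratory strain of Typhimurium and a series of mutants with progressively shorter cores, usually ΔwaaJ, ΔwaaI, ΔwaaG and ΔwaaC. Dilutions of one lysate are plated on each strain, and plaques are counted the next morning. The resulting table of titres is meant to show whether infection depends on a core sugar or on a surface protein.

Every mutant in this series can remain sensitive even when wild-type infection strictly requires a core sugar. Shortening the core also removes O-antigen, which may uncover a protein that offers another way in.

Therefore, include ΔwaaB, which loses the branch galactose, Gal II, but keeps O-antigen. Confirm a normal O-antigen ladder on a silver-stained gel. Add a complemented strain and ΔwaaL, which has a complete core without O-antigen.

Divide each mutant's titre by that on its reference, using wild type for ΔwaaB and ΔwaaL for truncations. If ΔwaaL itself resists infection, the truncations are uninformative.

Measure adsorption even where plaques form, since plaquing can conceal poor attachment. Start with 0.01 phage per cell for 20 minutes, pellet the cells, and calculate 1 − (supernatant titre / cell-free control titre).

Resistance in ΔwaaB that complementation reverses establishes a need for Gal II, whatever the truncations show. Sensitivity excludes only that sugar. Evidence for such route switching is limited to one phage and host, so test for it in your own system.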